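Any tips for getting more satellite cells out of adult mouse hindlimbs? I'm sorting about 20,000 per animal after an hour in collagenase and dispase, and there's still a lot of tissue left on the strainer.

The tissue left on the strainer suggests incomplete digestion. Both hindlimbs of a healthy adult should usually give 100,000 or more satellite cells, depending on your gates. I'd mince more finely and switch to a two-step digest.

1. Trim off fat and tendon, then mince to a slurry with pieces around 1 mm across.
2. Digest each mouse's muscle in 10 ml of collagenase II at 700 to 800 U/ml in Ham's F-10 with 10% horse serum. Allow 60 to 90 minutes in a shaking 37°C water bath, with the sealed tube lying flat.
3. Top up to 50 ml with cold medium and spin at 500 g for 10 minutes. Leave about 8 ml behind, because the pellet is loose.
4. Add collagenase II to about 100 U/ml and dispase to about 1 U/ml, triturate, and digest for another 30 minutes.
5. Pass the suspension slowly through a 20-gauge needle ten times, avoiding foam. This helps release cells from beneath the basal lamina.
6. Dilute to 50 ml, filter through a wetted 40 µm strainer, and rinse it with another 10 ml before spinning and staining.

You should be left with little more than white strands of tendon. If fleshy pieces remain, try fresh enzyme and check that you calculated by units, since activity per milligram varies between lots. If the residue is slimy, add DNase I at about 100 µg/ml. Keep EDTA out of the digest, because it inhibits both collagenase and dispase.

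If the tissue disappears but the yield stays low, look at the sort. Satellite cells are typically a few percent of live mononuclear cells. A normal percentage with few total cells points to losses during washing, so save the supernatants and spin them again. A dim, poorly separated population calls for titrating the antibodies or shortening the dispase step. Sort with a 100 µm nozzle into serum-coated tubes containing medium, so that cells don't stick to dry plastic.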